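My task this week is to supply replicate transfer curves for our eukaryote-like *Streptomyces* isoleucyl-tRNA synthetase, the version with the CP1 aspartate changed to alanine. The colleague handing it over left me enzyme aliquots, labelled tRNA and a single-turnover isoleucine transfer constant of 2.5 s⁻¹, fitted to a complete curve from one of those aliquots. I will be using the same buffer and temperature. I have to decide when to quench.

I first want to know which protein my planning number describes. Trouble arises when a wild-type rate is borrowed for this kind of mutant, since losing the editing aspartate can slow transfer even from a separate domain. If I had only a wild-type value, I would tentatively divide it by three and run a pilot. Here, though, 2.5 s⁻¹ is a direct measurement of transfer by the mutant itself, under my conditions. Whatever the substitution does is already included, so I can use the number as it stands.

The half-life is 0.693/2.5, or about 280 ms. I want samples at a quarter, a half, one, two and four half-lives, which comes to roughly 70, 140, 280, 550 and 1,100 ms. I will add a point at 3 s to fix the plateau and a prequenched blank to give the background.

At the bench, I will thaw an aliquot and incubate it with isoleucine and ATP to form the bound adenylate. That goes into one syringe, with labelled tRNA in the other. The tRNA must be limiting so that I am watching a single turnover. I will mix, quench at each chosen time, and determine the fraction of tRNA that has been aminoacylated.

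Then I will fit each replicate separately to y = y₀ + A(1 − exp(−kt)), where y₀ is the baseline and A is the amplitude. The last point should sit on the fitted plateau. I will also run one series with twice as much enzyme, because getting the same k shows that binding is not setting the pace.

Finally, I will report the mean and spread of the fitted constants without any adjustment. The ordinary schedule suits this job, and I can book the instrument now.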